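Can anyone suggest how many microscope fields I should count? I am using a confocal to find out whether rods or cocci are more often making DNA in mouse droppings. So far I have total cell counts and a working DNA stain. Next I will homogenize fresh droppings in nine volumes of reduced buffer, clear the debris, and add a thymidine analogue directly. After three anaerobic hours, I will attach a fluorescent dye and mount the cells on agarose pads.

**Best answer:** Your bacteria will have nothing to live on except fecal extract thinned tenfold with buffer. Expect almost no EdU-positive cells from that, probably because it cannot sustain replication. A confocal needs incorporated label just as a cytometer does, so counting extra fields will not help.

Change the incubation first. Pellet the bacteria, keep the liquid, and combine it with an equal volume of reduced, hemin-supplemented BHI. Add washed cells at 1:10 and EdU to 20 µM, then leave them oxygen-free at 37°C for three hours. This should label about as well as straight broth.

Support for that ratio is limited, so prepare a broth-only slide too, plus a clicked slide without EdU for background. If just the broth slide lights up, look to your medium, since the click reaction evidently works. Choose your field count from the background-corrected frequency you actually see.

Describe any difference between shapes as a difference in capacity to replicate when fed. Remember also that some bacteria grow without labeling, so dark cells need not be dormant.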